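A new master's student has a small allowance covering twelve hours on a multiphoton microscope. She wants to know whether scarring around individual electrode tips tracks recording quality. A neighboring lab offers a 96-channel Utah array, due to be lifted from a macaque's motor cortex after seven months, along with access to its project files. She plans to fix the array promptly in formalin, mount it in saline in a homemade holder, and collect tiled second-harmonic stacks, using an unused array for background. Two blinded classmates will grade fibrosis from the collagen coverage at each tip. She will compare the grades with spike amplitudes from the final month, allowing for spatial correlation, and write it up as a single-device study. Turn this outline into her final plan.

The main difficulty is that lifting the array separates the electrodes from much of the tissue of interest. Scar around the tips is likely to stay in the cortex or tear away unevenly, so a bare tip could mean either little scarring or a capsule left behind. Collagen from the meninges could also catch on the shanks during withdrawal. How much will be retained is uncertain, but neither prompt fixation nor blinded grading can recover the original arrangement.

Second-harmonic imaging narrows the measurement further. It detects fibrillar collagen, whereas scarring at cortical depth is largely glial and gives little such signal. Collagen is more likely near the base of the array. A null correlation could therefore arise even if scarring strongly affects recording, while a positive one could reflect which regions held on to tissue.

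The other concerns are less serious. The unused array provides a reasonable check on signal from electrode materials, and the analysis already allows for similarity between neighbors. A single device limits generality, as the write-up will acknowledge. Twelve hours should cover a four-millimeter array if stacks are confined to the tips, but could easily be spent documenting 96 bare electrodes.

The final plan should ask the narrower question of whether collagen retained on the explant tracks final-month spike amplitude, with grades reported as adherent collagen and bare tips never treated as unscarred. After fixing and mounting as proposed, she should spend the first hour on about a dozen tips spread across the array, alongside the unused control. If coverage is clear and varies between tips, the full imaging, blinded grading and spatial analysis can proceed. If the tips are essentially bare, she should stop and keep the remaining eleven hours, since her original question would need sections of the implanted cortex.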